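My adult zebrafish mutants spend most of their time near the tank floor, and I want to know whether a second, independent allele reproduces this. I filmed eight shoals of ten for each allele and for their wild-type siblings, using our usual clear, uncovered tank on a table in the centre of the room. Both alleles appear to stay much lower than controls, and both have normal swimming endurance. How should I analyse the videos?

An ordinary comparison between genotypes will answer this. Depth assays can mislead when a sheltered chamber removes the exposure to which a mutant reacts, making an affected line look normal. Your tank stood open in the centre of the room, and the behaviour you want to confirm is visible there. No enclosure could have hidden it.

For each shoal, average the proportions of fish in the bottom, middle and top thirds over the same time window. That gives eight replicates per group. Do not count individual fish or frames as independent, because shoal members follow one another and successive frames are related.

For each allele, subtract the sibling mean from the mutant mean for bottom occupancy and give a 95% confidence interval. Plot every shoal's value. If both alleles show a clear increase of meaningful size, the second reproduces the first, and their normal endurance argues against weakness as the cause.

Describe the arrangement in your methods and report the result as bottom-dwelling in an exposed tank.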